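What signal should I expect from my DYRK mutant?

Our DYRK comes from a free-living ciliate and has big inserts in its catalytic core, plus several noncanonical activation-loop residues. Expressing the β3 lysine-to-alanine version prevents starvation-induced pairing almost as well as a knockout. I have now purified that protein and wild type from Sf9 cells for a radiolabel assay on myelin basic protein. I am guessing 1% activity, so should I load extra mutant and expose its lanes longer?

Load equal amounts and begin with a single unsaturated exposure, plotted on one linear scale. Your guess suits an ordinary kinase, but a divergent DYRK could give you 50% or more. That possibility rests on sparse evidence, so be ready for background as well.

The pairing defect cannot narrow the range. A mutant with plenty of activity can be strongly dominant negative, perhaps through partner binding or expression effects, while nearly dead versions can leave the response intact.

If you need an inactive control, start making other candidates now. Swap the activation-loop tyrosine for phenylalanine, remove the catalytic aspartate by substitution, and change the noncanonical residues to alanine or back to consensus. Run them with your two proteins and a mock Sf9 purification, stopping the reactions in the linear phase. Repeat until you can reliably tell half activity from full.

Rank them by 100 × (mutant − mock) / (wild type − mock), and keep a stable one near zero. Then compare those values with expression and pairing for each strain.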